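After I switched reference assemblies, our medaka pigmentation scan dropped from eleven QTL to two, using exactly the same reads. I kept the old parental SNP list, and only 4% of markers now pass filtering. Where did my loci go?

Your loci are almost certainly still in the reads. The old SNP list gives positions on the old assembly, so on the new one it mostly points at the wrong bases, where your parents don't differ. Those sites fail filtering, and with 4% of markers left, most of the genome has too little information to show a QTL. Don't trust the two remaining peaks yet, either.

To confirm, compare the list's reference alleles with the new FASTA, for example using bcftools norm with --check-ref w. A valid list should match essentially everywhere, whereas wrong coordinates will match only about a quarter of the time by chance. Check chromosome names as well, because a naming mismatch can silently drop whole chromosomes.

The best fix is to align the parental reads to the new assembly and call the SNPs again. Keep biallelic sites where the parents are homozygous for different alleles, with mapping quality of at least 30 and depth between roughly half and twice the median. Then regenotype the progeny at those sites, rebuild any genetic map, and rerun the scan with fresh significance thresholds. Repeat masks and gene annotations need to match the new assembly too.

If you don't have the parental reads, lift the list over with Picard LiftoverVcf and a chain file, taking care over sites where reference and alternate alleles swap. That matters particularly if you changed reference strain, such as from Hd-rR to HNI. Without a chain file, align about 100 bases either side of each old SNP to the new assembly and keep the unique hits.

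You should get back to roughly your old marker count. If you don't, compare alignment rates between assemblies and count the losses at each filter. You may not recover exactly eleven QTL, since misplaced contigs can split one locus into several peaks. For any still missing, find where their old peak markers land on the new assembly and see whether they have joined another peak.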